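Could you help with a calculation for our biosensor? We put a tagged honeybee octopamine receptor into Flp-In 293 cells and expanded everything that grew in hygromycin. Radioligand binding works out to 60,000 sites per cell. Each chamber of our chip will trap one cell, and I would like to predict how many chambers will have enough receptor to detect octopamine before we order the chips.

Don't assign every chamber roughly 60,000 sites. Depending on the receptor, resistant cells sharing one integration site can range from undetectable to very high expression, so you could overestimate the working chambers. Stain the tag, run flow cytometry against parental cells, and resample background-corrected intensities scaled to average 60,000.

Meanwhile, simulate negative fractions f of 0, 0.25 and 0.5, giving expressers a lognormal with mean 60,000/(1 − f) and CVs from 0.35 to 1.5. These are trial values, as no typical spread is established. If they change your order, wait for the staining.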